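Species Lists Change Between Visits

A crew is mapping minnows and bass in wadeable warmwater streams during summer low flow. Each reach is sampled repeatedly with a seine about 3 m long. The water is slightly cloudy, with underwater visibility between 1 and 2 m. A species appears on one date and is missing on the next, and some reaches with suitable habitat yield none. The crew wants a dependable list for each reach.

Patchy records arise when fish are present throughout the season but each visit has only a modest chance of finding them. With per-visit detection p, k independent visits all fail with probability (1 − p)^k. At p = 0.3, two visits overlook about half the occupied reaches.

The main remedy is to snorkel, which often gives two to three times the detections for open-water species. Do not keep the seine merely because of the cloudiness. Net detection declines with clarity as well, and snorkeling can still lead at about 1 m. Deeper water improves snorkeling up to roughly 0.4 m without improving seining, and fast current hinders both.

Confirm that horizontal visibility exceeds 1 m, then search 100 to 200 m of stream in good light, going upstream at about 2 m per minute. Make at least two visits. The gain varies and is known for few species, so check yours by following some snorkel passes with seining.

Retain capture gear for murkier or very shallow water and for fish that must be identified in hand. Cryptic bottom dwellers may show no improvement.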